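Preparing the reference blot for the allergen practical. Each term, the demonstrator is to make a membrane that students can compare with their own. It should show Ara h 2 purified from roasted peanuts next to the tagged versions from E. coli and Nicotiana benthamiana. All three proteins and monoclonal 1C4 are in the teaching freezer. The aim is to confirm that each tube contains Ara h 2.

1. **Put DTT in all three samples.** Mix each 3:1 with 4× buffer (200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue). This matters most, because 1C4 detects the roasted-peanut protein only after reduction. Both recombinants show up without DTT, making a falsely blank natural lane look trustworthy.
2. **Heat the tubes at 95 °C for 10 minutes.** This denatures the proteins, but it will not rescue a natural sample that lacks DTT.
3. **Run 2 µg of each beside a marker.** That load is sufficient for detection, and the marker lets students assign sizes.
4. **Transfer to nitrocellulose, block, and probe with 1C4 at 1:1,000.** Use colorimetric alkaline phosphatase detection, which leaves bands that the class can see directly.
5. **Inspect the natural lane for isoforms near 16–18 kDa.** Recombinant bands vouch for the reagents, but cannot show that the natural sample was prepared correctly.
6. **Check the buffer before blaming a tube.** If DTT was left out, remake the samples with it and run a new gel.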